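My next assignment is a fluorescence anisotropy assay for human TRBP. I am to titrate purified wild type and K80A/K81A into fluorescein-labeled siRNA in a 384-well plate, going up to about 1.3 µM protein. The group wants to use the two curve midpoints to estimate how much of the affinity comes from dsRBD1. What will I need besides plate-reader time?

I need to size both complexes across protein concentrations before interpreting the midpoints. I'll use Superdex 200, loading 330, 650 and 1,300 nM protein with 300 nM siRNA in 150 mM NaCl, plus separate RNA-only and protein-only samples.

My reason comes from gel shifts and gel filtration, where this TRBP mutant binds siRNA weakly but builds a bigger complex than wild type, one that expands with more protein. Anisotropy reports tumbling and doesn't count subunits, so a smooth curve could conceal that behavior. Whether it carries over to my dye-labeled duplex in wells is unproven, which makes sizing my starting point. Since the column takes more RNA than the plate, I'll also put the actual well mixtures side by side on a native gel.

If the steps I compare have the same stoichiometry, I can use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. If the mutant peak is larger or creeps earlier, I'll hand over an apparent Kd with the sizes and assign no energy to dsRBD1.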